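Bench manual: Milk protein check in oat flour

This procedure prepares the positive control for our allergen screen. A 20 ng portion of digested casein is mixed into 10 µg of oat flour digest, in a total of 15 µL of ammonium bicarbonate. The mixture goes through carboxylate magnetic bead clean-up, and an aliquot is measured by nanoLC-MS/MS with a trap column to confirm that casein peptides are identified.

Judge the need for a carrier by the total peptide in the tube. A lone 20 ng digest would suffer handling losses and merit 0.01–0.1% mixed-size polyethylene glycol, which can outweigh them. SDS would be unsuitable, since concentrations manageable at 250 ng can ruin a 10 ng run. This casein is accompanied by 10 µg of oat peptides, making it a microgram sample. Clean it without an additive.

1. Dispense 6 µL of washed 1:1 hydrophilic and hydrophobic beads at 50 µg/µL, which provides enough capacity for the mixture.
2. Drive the peptides onto the beads by mixing in 399 µL of acetonitrile and allowing 5 minutes.
3. Collect the beads magnetically for 2 minutes, then draw off the solvent, which holds unbound impurities.
4. Rinse by two resuspensions in 500 µL of acetonitrile, which keeps peptides attached.
5. Recover the peptides in 54 µL of 2% acetonitrile, repeating once to collect the remainder.
6. Spin the combined liquid for 10 minutes at 20,000 × g, because escaped beads can block the trap.
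7. Reduce the supernatant's volume and acidify it, ready for the routine run.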